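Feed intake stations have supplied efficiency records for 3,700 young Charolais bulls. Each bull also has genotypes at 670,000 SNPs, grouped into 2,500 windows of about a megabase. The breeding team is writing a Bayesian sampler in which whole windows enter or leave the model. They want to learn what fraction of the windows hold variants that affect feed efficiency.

There are about 180 SNPs per bull, and that ratio determines how the fraction P should be estimated.

Records arise from causal variants plus noise. If windows contain such variants independently with probability P, a uniform prior and w included windows give P the conditional distribution Beta(1 + w, 2,501 − w). Thus P follows w.

An empty window, however, offers about 270 predictors, probably enough to mimic noise. Under a common effect variance, false inclusions can raise P, which invites further inclusions until nearly all windows are in. Under window-specific variances, inclusion with a tiny variance resembles exclusion, so P hardly moves from its initial value.

Removing markers reduces that spare flexibility while leaving the causal positions unchanged. It follows that the team should estimate P using about 50,000 evenly spaced SNPs and a common variance, then freeze its posterior mean for the 670,000-SNP fit.

This argument does not guarantee recovery for real traits. They should verify that chains begun at 0.04 and 0.4 agree, and that traits simulated on these genotypes return their known P.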